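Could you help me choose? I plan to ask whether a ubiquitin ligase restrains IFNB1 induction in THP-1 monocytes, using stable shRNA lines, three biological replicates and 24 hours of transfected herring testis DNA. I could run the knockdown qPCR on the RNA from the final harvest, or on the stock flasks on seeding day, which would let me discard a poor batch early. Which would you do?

Your two options sample the cells on opposite sides of a treatment. An earlier check speaks for the experiment only if the treatment leaves the depletion intact. If it doesn't, the test group drifts toward the control, and their responses may converge too. Your flasks could pass while the assay wells recover the ligase, leading you to conclude that it restrains nothing.

In breast cancer cells, transfected poly(dA:dT) can bring an shRNA-silenced transcript part or all of the way back within a day, although control cells show no change in it. Nobody knows why, so for your monocytes this is only a suspicion, but it is cheap to test.

Use the harvest RNA. Give both lines mock treatment and DNA, and measure the ligase alongside IFNB1 in all four groups. Compare knockdown with control within each treatment. If the gap closes after DNA, a flat IFNB1 result settles nothing, and you should move to a ligase knockout, which doesn't rely on RNA interference.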